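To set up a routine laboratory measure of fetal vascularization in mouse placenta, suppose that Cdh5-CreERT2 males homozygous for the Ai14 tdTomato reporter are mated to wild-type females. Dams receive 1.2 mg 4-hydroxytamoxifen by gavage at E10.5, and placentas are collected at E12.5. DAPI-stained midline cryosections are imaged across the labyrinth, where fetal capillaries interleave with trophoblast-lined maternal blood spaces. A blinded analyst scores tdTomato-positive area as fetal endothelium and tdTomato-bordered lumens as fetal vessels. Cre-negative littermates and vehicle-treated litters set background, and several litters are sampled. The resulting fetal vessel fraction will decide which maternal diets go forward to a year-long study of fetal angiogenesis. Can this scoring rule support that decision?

The tdTomato signal marks any cell that had an active Cdh5 driver during the tamoxifen pulse, together with its descendants. The scoring rule requires those cells to be fetal endothelium, labelled equally well across diets.

Maternal endothelium cannot contribute, because both transgenes come from the father. Autofluorescence and tamoxifen-independent recombination are covered by the controls. Some blood cells may inherit label from hemogenic endothelium, which could add area but would not outline lumens.

Trophoblast, however, also carries the paternal transgenes. Trophoblast cells that contact maternal blood can adopt endothelial features, including Cdh5 expression in invasive populations. Whether this driver labels the lining of labyrinth blood spaces after an E10.5 pulse has not been established here. If it does, a maternal space acquires a red border and is scored as a fetal vessel. The two circulations lie too close together for DAPI to assign thin borders reliably, and nucleated fetal red cells identify only some lumens. Neither control would reveal the error, since trophoblast labelling would also require both Cre and tamoxifen. Blinding and extra litters would simply reproduce it.

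Conversely, true vessels will be dark wherever recombination failed, and diet could alter exposure to a fixed oral dose. A diet could therefore change the score through trophoblast growth or labelling efficiency while leaving fetal vessels unchanged.

The rule cannot support the diet decision as it stands. Sections from each diet should first be co-stained for the endothelial nuclear marker ERG and for trophoblast cytokeratin, then imaged confocally to establish which cells form the red borders and what share of endothelium is labelled. Diets should be ranked by tdTomato only if non-endothelial signal is negligible and that share is comparable across groups.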